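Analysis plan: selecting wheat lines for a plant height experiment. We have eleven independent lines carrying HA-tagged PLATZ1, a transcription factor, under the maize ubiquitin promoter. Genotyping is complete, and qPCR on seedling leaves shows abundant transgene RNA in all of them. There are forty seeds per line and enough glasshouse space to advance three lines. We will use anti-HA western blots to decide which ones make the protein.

We will blot shoot apices with their unelongated nodes at the four-leaf stage, where native PLATZ1 is highly active. Early elongating stems are the alternative. Expanded leaves can be blank despite abundant RNA, apparently because proteasomes destroy the protein there. Because the evidence is qualitative, a pilot will compare these tissues with leaves, alongside nontransgenic controls.

For blank lines, we will treat living leaf protoplasts with 50 µM MG132 or DMSO alone and extract at zero, two and four hours. A band appearing only with MG132 suggests proteasomal turnover.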